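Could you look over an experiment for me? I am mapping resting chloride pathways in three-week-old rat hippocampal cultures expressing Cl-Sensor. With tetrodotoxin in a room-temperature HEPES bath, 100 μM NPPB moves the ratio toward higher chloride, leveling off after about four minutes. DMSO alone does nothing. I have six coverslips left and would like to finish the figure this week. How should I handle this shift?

The customary move is to call it acid quenching and subtract it, but that could erase real chloride entry. NPPB may depolarize your neurons, drawing chloride in through pathways it leaves open.

Use four coverslips to compare NPPB in normal saline and in 8 mM chloride, with gluconate making up the difference. If the shift disappears, favor influx. If it remains, investigate pH and optical interference. Use the other two to record NPPB's effect in current clamp. Even 10 mV of depolarization raises equilibrium chloride by about half, although establishing causation would require voltage clamp.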